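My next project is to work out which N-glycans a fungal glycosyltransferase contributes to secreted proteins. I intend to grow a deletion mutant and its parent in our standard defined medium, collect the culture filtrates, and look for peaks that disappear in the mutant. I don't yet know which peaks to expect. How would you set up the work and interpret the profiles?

You are relying on one defined medium without knowing whether the parent makes this enzyme's products in it. If it doesn't, the mutant has nothing to lose. This happens in *Aspergillus fumigatus* AfS35, where Och1-dependent N-glycans appear in Sabouraud broth but not in minimal medium. Lower expression is the probable explanation, as a constitutive promoter brings out at least some of them in minimal medium. Your gene and fungus may behave differently, so check as follows.

1. Grow parent and mutant in your defined medium and a rich medium in parallel. This step matters most.
2. If they suit your fungus, copy the conditions that work for AfS35 before changing anything. Use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6, for three days at 37 °C.
3. Carry uninoculated broth through the whole preparation, so that you can recognise the rich medium's own peaks.
4. In both media, include the mutant with the gene restored under a strong constitutive promoter such as *gpdA*. With Och1, this control should give stronger dependent peaks than the parent.
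5. Release and profile N-glycans from equal amounts of secreted protein.
6. Accept a peak as enzyme-dependent only if it is in the parent, in neither mutant nor blank, and back in the complemented strain.

Should parent and mutant match in both media, withhold judgement and look at the constitutive strain. Additional peaks there mean that the enzyme can alter glycans when strongly expressed, which does not establish that it does so at native levels. A lack of additional peaks does not exclude a role, and I would try other media first.

Otherwise, the choice is simple. Stay with your defined medium if it reveals the difference, and move the project to rich broth if the difference appears only there.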